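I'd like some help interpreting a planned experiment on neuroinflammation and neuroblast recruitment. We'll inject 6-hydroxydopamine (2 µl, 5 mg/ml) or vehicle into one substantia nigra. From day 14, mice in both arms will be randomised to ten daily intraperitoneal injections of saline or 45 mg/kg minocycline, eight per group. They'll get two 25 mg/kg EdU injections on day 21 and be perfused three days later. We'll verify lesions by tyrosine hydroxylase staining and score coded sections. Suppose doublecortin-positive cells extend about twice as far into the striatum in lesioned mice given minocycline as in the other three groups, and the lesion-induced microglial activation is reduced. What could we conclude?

Minocycline dampens microglial activation, and doublecortin marks neuroblasts and immature neurons. Your four groups separate the effects of drug and lesion, so you could conclude that minocycline extends neuroblast distribution into the striatum specifically after dopaminergic injury.

Might it simply have made the lesions smaller? That is unlikely, because most degeneration precedes day 14, tyrosine hydroxylase staining will check it, and unlesioned mice show no such extension.

The result therefore supports the idea that lesion-induced inflammation restrains neuroblast recruitment, although minocycline's other actions mean that microglial mediation remains an inference. EdU and doublecortin double labelling would identify cells born around day 21 and show how far from the ventricle they lie three days later.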